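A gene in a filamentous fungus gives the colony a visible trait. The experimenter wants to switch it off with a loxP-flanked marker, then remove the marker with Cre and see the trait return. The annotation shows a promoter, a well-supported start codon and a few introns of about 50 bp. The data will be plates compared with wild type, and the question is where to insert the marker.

Work backwards from the final plate. Its appearance depends on both whether excision happened and how well the excised allele works. Recombination between directly repeated sites leaves one behind, so:

Excised allele = native gene + 34 bp loxP + cloning sequence outside the sites.

The full cassette can silence the gene from an intron or from just before the coding sequence. Only tolerance of this scar therefore decides between them.

A 50 bp intron grows by at least two thirds and gains inverted repeats that can form a hairpin near its splice signals. Function can fall substantially even with donor, branch point and acceptor preserved, plausibly through poor splicing, although that is untested. True excisants then get scored as failures. An upstream scar needs no splicing and can be nearly harmless.

So make the homology arms meet about 7 bp before the start codon, deleting nothing. Minimise cloning remnants and orient the scar to add no start codon.

Evidence is thin and results differ between labs. Check onset and intensity in several PCR-confirmed excisants beside wild type and the disrupted parent before fixing your scoring rule.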